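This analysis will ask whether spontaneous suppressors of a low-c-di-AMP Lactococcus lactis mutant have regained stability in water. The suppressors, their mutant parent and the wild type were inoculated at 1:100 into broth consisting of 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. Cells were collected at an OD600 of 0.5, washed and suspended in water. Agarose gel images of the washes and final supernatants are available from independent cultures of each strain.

We will compare the existing lanes directly. Weak nucleic acid release would be ambiguous if the cells had come from GM17, heart infusion or NaCl-supplemented broth, any of which can conceal this kind of fragility. The recipe used here is unsalted glucose-yeast extract, which allows the defect to show, so no regrowth is needed.

An assessor unaware of strain identity will grade genomic DNA and rRNA bands as absent, faint or strong. Comparisons will be made within each gel, using equal loading volumes and a single unsaturated exposure. Each independent culture will count as one replicate.

The mutant parent will be the positive control for lysis, and the wild type will provide the baseline. A gel will be interpretable when those two are distinguishable. We will classify a suppressor as stabilized if it consistently releases less than its parent, provided that its wash lanes do not show earlier loss of material. Inconsistent isolates will be listed as unresolved. We will report grades and images without converting band brightness into a percentage of cells lysed.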